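To learn whether low oxygen weakens natural killer cells, immunologists culture mixed blood cells and measure the release of cell-killing granules. On day three, release is suppressed. After a week it matches the controls, and the cells look unharmed even though they still kill poorly.

Embryologists growing rat kidneys in mouse embryos also face a deadline. Only embryos with many rat cells form the organs, and these die during gestation, probably of heart defects. A search at birth finds nothing. By unrelated routes, waiting removes a real difference in both fields.

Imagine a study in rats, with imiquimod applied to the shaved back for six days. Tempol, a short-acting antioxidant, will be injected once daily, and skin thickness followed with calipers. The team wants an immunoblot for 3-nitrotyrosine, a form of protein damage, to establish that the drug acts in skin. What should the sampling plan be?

The treatment is intermittent while the injury persists, which gives treated and control tissue time to converge between doses. Nitration could behave like granule release, looking unchanged while another outcome stays altered, and lead the team to dismiss a working drug. Unlike the lost embryos, however, the rats remain available, and another dose should reopen the window.

In imiquimod-treated mice, tempol lowers the signal within 30 minutes, but it rebounds by 24 hours despite milder disease, probably through turnover and renewed nitration. For rats this is only a suspicion, so run a pilot. Freeze skin at 30 minutes, at a few hours and just before the next dose is due, with matched vehicle controls each time. Use the interval showing clear suppression for the main study.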